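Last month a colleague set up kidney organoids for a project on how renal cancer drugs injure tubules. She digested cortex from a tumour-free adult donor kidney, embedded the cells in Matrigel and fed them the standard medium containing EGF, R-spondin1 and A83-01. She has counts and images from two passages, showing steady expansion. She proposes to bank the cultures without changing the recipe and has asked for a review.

Her proposal is sound. This recipe deserves a challenge when someone is deriving adult renal cell carcinoma organoids from tissue that mixes cancer with normal epithelium. There, R-spondin1 and A83-01 assist the normal cells while offering the cancer little, so one keeps EGF, removes the pair and confirms the choice by withdrawing factors from both tissues side by side.

Her cortex came from a kidney with no tumour, and normal tubular epithelium is exactly what she wants to grow. Cancer enters the project only through the drugs she will add later. The support that R-spondin1 and A83-01 give to normal kidney is therefore useful, and taking them away would probably just reduce her yield.

She should continue with all three factors, split on her usual schedule and freeze vials at an early passage. The ordinary checks still apply, so she should confirm tubular markers, test for mycoplasma and record the passage number and medium lot. No selection experiment is needed before she banks the cultures.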